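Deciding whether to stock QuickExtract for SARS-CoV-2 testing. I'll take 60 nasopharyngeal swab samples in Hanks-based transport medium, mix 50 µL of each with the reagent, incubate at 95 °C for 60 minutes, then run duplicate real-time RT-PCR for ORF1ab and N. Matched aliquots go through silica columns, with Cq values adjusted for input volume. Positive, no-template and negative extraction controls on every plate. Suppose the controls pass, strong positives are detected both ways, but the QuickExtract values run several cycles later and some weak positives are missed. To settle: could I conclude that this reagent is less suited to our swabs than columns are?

I'll start with what differs between the two aliquots besides the reagent. One spends an hour at 95 °C in Hanks-based medium, while the other goes into a protective lysis buffer and is washed clean. Incomplete lysis seems unlikely, since detergent and a few minutes of that heat readily open an enveloped virus. RNA survival worries me much more. QuickExtract protocols for viral RNA typically heat for about five minutes, and standard Hanks solution contains roughly millimolar calcium and magnesium, which promote RNA cleavage when hot. I can't assume the reagent chelates them all.

Could that explain the gap? A three-cycle delay means losing nearly 90% of amplifiable targets. Short amplicons tolerate some fragmentation, but an hour near boiling could plausibly do that, pushing weak positives below detection while strong ones survive. The controls wouldn't warn me, because a positive control added at the PCR stage never experiences the heating, and the negatives only reveal contamination.

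I also wonder what the volume adjustment really cancels. It corrects Cq for the columns delivering more sample per reaction, but it cannot restore a positive missed because too few copies went in. Nor does it correct for inhibitors left in the crude lysate. Either could contribute, and both would be real limitations of direct testing, but this design cannot separate them from avoidable heat damage.

So no, I could conclude only that this 60-minute protocol performs worse than columns, and heat degradation is my leading explanation for much of the delay. Before deciding on stock, I would heat aliquots of several positives, including weak ones, for 5, 15 and 60 minutes, and spike RNA into cooled negative lysate to check inhibition. Cq values rising with heating time would confirm the damage. I would then repeat the column comparison using about five minutes at 95 °C.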